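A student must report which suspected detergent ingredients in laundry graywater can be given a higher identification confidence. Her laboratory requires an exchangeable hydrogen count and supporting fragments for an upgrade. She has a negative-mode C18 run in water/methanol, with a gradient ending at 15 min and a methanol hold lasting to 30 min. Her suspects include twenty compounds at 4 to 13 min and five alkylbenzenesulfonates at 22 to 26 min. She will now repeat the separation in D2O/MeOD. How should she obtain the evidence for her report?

The usual approach is to target each suspect at its known retention time, but that can lose all five sulfonates and leave correct identifications looking unsupported.

**Question 1. Why are those five at particular risk?**

They combine a polar head with a long apolar tail, and they elute during the isocratic hold. In D2O/MeOD, such surfactants can elute up to about 10 min earlier, gathering as narrower peaks near the gradient's end. Compounds on a fast gradient generally move by only tenths of a minute. The mechanism has not been established.

**Question 2. How should she acquire the data?**

She first classifies the suspects by structure and elution region. The twenty gradient compounds start with ±0.4 min. Every hold compound gets about 13 to 28 min, which begins before the gradient ends and still covers peaks that do not move. The first place to look is 15 to 18 min.

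For n hydrogens on O, N or S, she lists [M−D]⁻ at the normal m/z plus (n−1) × 1.00628, with about 1 m/z isolation. The sulfonic acids have n = 1 and keep their m/z. An inclusion list matters because average signal roughly halves.

She also runs standards, including late surfactants, in both eluents, plots one retention time against the other, and narrows the two regions separately. This check is needed because the large shift rests on one laboratory's experience with one column type.

**Question 3. When may she upgrade a suspect?**

She may do so when accurate mass gives the predicted count, the fragments correspond and any homologues shift consistently, even if the paired peaks are minutes apart. She must rule out carbon-13, only 0.0029 Da below one deuterium shift, and allow for fragments picking up deuterium in the collision cell. For a missing sulfonate, she searches the earlier full scans before extending the run. If it remains absent, she reports it as unresolved, because weak negative ions can disappear.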